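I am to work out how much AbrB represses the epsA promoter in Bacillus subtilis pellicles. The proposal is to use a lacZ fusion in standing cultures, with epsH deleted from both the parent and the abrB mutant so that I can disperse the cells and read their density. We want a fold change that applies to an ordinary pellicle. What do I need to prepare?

I'm tempted to say the epsH deletion cancels because both strains have it. That reasoning fails in Vibrio fischeri ES114 in static LBS with calcium. There, taking away LitR roughly doubles a sypA reporter in cells lacking sypQ, and scarcely changes it in cells making matrix. That is the only setting where I know it happens. Still, I too would be breaking the locus whose promoter I'm measuring, so I'll check.

First, I need the fusion in four strains: wild type, abrB, epsH and abrB epsH. I also need a promoterless strain. All five will grow together under pellicle-forming conditions.

Second, I'll assay the aliquot I would normally take. I can't simply trust that sample from the intact strains, because it could miss much of the pellicle.

Third, I'll lyse everything left in each vessel, including the mat and the ring on the wall. This deserves most of my time. It isn't a validated cure, but it is the obvious first attempt to count the missing cells. I'll confirm breakage under the microscope, assay the lysates and divide by total protein.

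Fourth, I'll calculate abrB over wild type and abrB epsH over epsH, once for aliquots and once for complete lysates.

If I still see clumps, or activity sits just above the promoterless strain, I'll improve the procedure and repeat before interpreting anything. A gap between backgrounds that appears only in aliquots would make me suspect the measurement. A gap that survives full recovery would favor a real biological difference, without explaining it.

I'll start building the extra strains now. If the complete lysates give similar ratios, I'll use the epsH pair from then on. If they don't, the number I hand over will come from whole cultures with eps intact.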